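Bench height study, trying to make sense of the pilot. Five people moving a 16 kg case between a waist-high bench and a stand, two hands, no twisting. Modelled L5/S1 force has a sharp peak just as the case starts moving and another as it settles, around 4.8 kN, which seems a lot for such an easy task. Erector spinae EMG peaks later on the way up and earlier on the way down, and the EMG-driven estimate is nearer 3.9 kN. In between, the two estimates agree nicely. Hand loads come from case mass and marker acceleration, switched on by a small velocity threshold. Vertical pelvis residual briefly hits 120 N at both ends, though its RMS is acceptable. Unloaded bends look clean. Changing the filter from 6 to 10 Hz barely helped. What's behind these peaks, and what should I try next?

Most likely your velocity switch gives the hands the whole load while the bench or stand still supports part of it. Tilting or sliding can trigger it early and hold it on late. That tends to inflate the peaks and push them towards pickup and placement, which fits the EMG timing and the agreement in between. The 120 N residual is also a large share of the case's 157 N weight. RMS can hide such brief spikes, so aim for a peak below 5% of peak net external force.

This error doesn't appear in every setup, so check by plotting summed vertical plate force minus body weight against your applied hand load, allowing for the body's own acceleration. I'd expect a ramp where your model has a step. If so, use that measured curve as the vertical hand load during transfers and rerun the pilot. The residual will then shrink by construction, so judge success against the EMG timing.

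The other candidate is an acceleration spike from marker wobble or contact with the stand, which would show as applied load jumping well above 157 N. That is less likely given the filter result, but a rigid marker cluster and excluding impact frames would address it.

For the main study, fit six-axis load cells to the handles and apply their readings in place of the case's mass, or put a force plate or load cells under both surfaces and subtract their support from the hand load. Failing that, use contact switches to mark lift-off and touchdown, with ramps timed from the pilot, and treat those peaks as provisional. I wouldn't report 4.8 kN yet, especially as this error could vary with bench height and mimic your effect.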